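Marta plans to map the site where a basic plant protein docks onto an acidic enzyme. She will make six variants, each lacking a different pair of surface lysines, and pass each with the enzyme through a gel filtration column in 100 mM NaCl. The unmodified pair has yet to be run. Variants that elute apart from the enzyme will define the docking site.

Establish that the unmodified complex survives first, or every variant could look defective. Charge-driven binding can need almost no salt: adenovirus C5 hexon retains human lactoferrin at 5 mM NaCl but largely loses it at 10 mM. Marta's pair may differ, so she should compare 5 and 100 mM, checking solubility and running each protein alone. She should score co-elution on gels, since resin can trap free basic protein.

If only 5 mM works, she should find the salt limit in small steps, confirm binding without resin, and map below that limit without claiming relevance in plants.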